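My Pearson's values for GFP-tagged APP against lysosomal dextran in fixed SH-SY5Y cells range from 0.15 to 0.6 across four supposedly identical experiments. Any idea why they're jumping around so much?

Pearson's is sensitive to expression level, dextran loading and analysis settings, and sample processing can also change how much lysosomal GFP you see. I'd check these in order:

1. Compare expression and cell state. High expressers accumulate APP in the ER and Golgi, lowering the correlation. Plot each cell's coefficient against its GFP brightness, then standardise the brightness range, confluence and time after transfection.
2. Check dextran loading, since weak labelling lowers Pearson's and a short chase includes endosomes containing APP. Load overnight and chase for a consistent 3 to 4 hours.
3. Reanalyse all four runs identically, using individual cell masks and unsaturated single planes. Empty background can inflate the coefficient, while noise and channel misalignment reduce it.
4. Check whether fixation, permeabilisation, storage or mounting differed. Lysosomal GFP can stay dark after PFA and PBS alone, possibly from leftover acidity. Image an unmounted sample, prepared like your lowest run, before and after 20 minutes in neutral PBS with 0.25 mg/mL saponin. If your dextran isn't fixable, try 10 minutes in PBS with 50 mM ammonium chloride at pH 7.5 to 8 instead. If green appears in the dextran spots, use that treatment routinely. Anti-GFP staining is the fallback, provided your dextran is fixable.

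Start by putting your best and worst runs side by side. Similar dextran spots that lack green only in the worst run suggest either quenching or a real difference in APP delivery.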